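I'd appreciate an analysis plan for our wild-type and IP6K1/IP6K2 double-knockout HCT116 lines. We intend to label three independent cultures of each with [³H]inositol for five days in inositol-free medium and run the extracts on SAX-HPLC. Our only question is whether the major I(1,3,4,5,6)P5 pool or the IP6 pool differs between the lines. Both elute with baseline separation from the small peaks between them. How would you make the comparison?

The usual approach is to match each peak to a standard and assign it all the counts, which goes wrong when something else shares the position. In these cells that is a concern for the small peak matching 5PP-IP4, where unidentified signal survives the double knockout. You are measuring only the major IP5 and IP6, and both separate cleanly from the minor peaks. That signal cannot enter your totals, so ordinary integration is right.

First, seed the lines so that they reach similar densities at harvest. Use the same batch of medium and label, and handle wild-type and knockout cultures side by side.

Second, extract the soluble inositol phosphates in the same way from every dish. Extract and count the lipids from the remaining material, which gives you a reference for differences in cell quantity and label incorporation.

Third, confirm the positions of I(1,3,4,5,6)P5 and IP6 with standards. Run all samples on the same gradient, alternating genotypes so that any column drift affects both alike.

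Fourth, subtract counting background and integrate each of the two large peaks from baseline to baseline. Apply the same boundary rules to every trace.

Fifth, divide each peak's counts by the lipid counts from the same culture, allowing for the fraction of each extract that you counted. Divide those values by the wild-type mean for that compound, so that wild type averages one.

Finally, plot the individual cultures and give the knockout-to-wild-type ratio for each pool with a confidence interval. Treat cultures as the replicates, since repeat injections tell you only about the measurement. Expect ratios near one, because these pools stay essentially unchanged in HCT116 cells lacking both kinases, but let your intervals show how large a change you can exclude.

Proceed with the two lines you have, and report both whole peaks under their usual names without further correction.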